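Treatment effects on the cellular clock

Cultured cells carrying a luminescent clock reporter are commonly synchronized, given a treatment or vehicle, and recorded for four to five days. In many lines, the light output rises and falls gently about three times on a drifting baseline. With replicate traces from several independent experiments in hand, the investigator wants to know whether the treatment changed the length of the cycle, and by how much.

A period measured from a few shallow cycles depends on how it is measured. Two estimators can yield significant treatment effects of opposite sign, probably because changes in waveform move each landmark differently. Replicates can share this bias, so a small p-value does not exclude it. A claim about direction therefore requires comparing estimators.

1. Prepare the traces. Discard spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. Use one window throughout. Hours 24 to 96 require a 108-hour recording.

2. Assess rhythmicity. Remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a background proportional to 1/frequency². Report the fraction passing per group. Barely rhythmic controls make an unreliable reference.

3. Obtain five periods per trace. Fit y = A·exp(−kt)·cos(2πt/τ + φ), where A is amplitude, k is damping rate, τ is period and φ is phase. Then find the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Keeping these five apart is the essential step, because their average conceals disagreement.

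4. Divide the standard deviation of each trace's five estimates by their mean, and plot this by group. A few percent suggests good agreement, while 10% amounts to over two hours. These are not validated cutoffs.

5. Compare group means for each estimator with 10,000 label permutations within independent experiments. Apply a Bonferroni correction, multiplying each p-value by the number of tests.

6. Report every difference. When directions agree, give the direction and range, even if some miss significance. Call an effect found by only one estimator tentative. When significant effects oppose each other, state that no consistent period change could be established because the direction depended on the method.

The evidence for reversals is narrow, and no estimator is known to be best. Check conclusions with another clock reporter or longer recordings.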